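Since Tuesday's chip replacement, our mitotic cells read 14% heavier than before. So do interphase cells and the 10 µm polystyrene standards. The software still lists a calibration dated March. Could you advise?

The software is almost certainly applying the old chip's calibration to the new one. Each cantilever has its own mass sensitivity, and an identical shift in beads and cells points to a scaling error.

- Let the temperature settle, then run a few hundred size-certified 10 µm beads in a fluid of known density.
- Calculate their expected buoyant mass from the certified diameter and the density difference between bead and fluid. It should be roughly 24 pg in PBS at room temperature.
- Derive the new factor from the median singlet frequency shift, save it with the chip ID and date, and confirm that it loads.
- Check it with a second bead size and your usual cells.

Be careful with the fluid density, since polystyrene is so close to neutral buoyancy that confusing water with PBS causes an error of about 15%. If an offset remains, check that entry first, then the vibration mode and peak filter settings, since transit times may have changed with the chip.

Your measurements since Tuesday are recoverable. Reprocess the raw data with the new factor, or divide by 1.14 for a provisional correction. Ratios between mitotic and interphase cells measured on the same chip are unaffected. From now on, a short bead run each session will catch this early.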